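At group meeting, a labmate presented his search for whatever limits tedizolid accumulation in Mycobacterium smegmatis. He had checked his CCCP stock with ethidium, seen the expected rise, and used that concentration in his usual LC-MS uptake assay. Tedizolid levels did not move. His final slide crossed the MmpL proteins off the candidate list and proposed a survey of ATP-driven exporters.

Put the MmpL proteins back. Ethidium and a drug can respond differently to CCCP even when a proton-driven family is involved. How commonly this happens is unknown, so each candidate needs its own test. He should silence it and measure the fold change in tedizolid against undepleted cells, once alive and once after fixation, which abolishes pumping. Extra drug in both comparisons indicates a more permeable envelope. Extra drug only in the live comparison supports efflux, especially if restoring functional protein removes the excess while a similar amount of inactive protein cannot.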